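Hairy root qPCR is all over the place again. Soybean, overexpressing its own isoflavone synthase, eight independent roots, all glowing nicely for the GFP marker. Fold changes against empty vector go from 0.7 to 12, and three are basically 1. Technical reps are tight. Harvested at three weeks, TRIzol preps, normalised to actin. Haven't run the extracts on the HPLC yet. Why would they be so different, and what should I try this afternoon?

Most likely this is real variation. Each root is an independent transformation, with its own insertion sites, copy number and silencing, and GFP doesn't guarantee that the neighbouring cassette is expressed. I'd read 0.7 as unchanged.

If your primers sit in the coding region, they also count native isoflavone synthase, which responds strongly to wounding and stress and can mask a modest transgene contribution. Less likely are DNA carryover from TRIzol inflating the high values, or unstable actin. Tight technical replicates exclude neither.

This afternoon, look at the raw Cq values first. Actin should sit within about a cycle at equal input, and the spread among individual empty vector roots shows how much variation is background. Then run one plate with no-RT controls and a second reference such as ELF1B. If a no-RT signal comes within about five cycles of its sample, treat with DNase and remake the cDNA.

Include a transgene-specific pair if you have one, or order one spanning the coding region and transcribed terminator sequence. Little transgene signal in the flat roots means poor expression or silencing, while a clear signal suggests native transcript is swamping it.

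If the controls pass, run all eight on the HPLC and plot isoflavones against expression, including the glucosides and malonylglucosides, which dominate. Next time, collect 15 to 20 roots.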